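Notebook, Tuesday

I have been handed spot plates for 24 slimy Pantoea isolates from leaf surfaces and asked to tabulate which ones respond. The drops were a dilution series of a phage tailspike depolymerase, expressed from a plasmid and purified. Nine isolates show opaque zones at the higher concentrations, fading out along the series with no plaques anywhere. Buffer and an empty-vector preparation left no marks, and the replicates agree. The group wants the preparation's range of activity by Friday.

Zones like these form when an enzyme strips polysaccharide from cells that go on growing, so the lawn changes in appearance without clearing. As the enzyme is diluted, the effect simply fades.

Does the lack of plaques leave anything open? It would if these drops held infectious phage. A zone alone could then mean either a non-productive effect or replication that fails to make plaques, and I would need starting and final titres from broth before assigning host status. But this is purified recombinant protein. Nothing in it can replicate, so I expect no plaques and have no titre to follow.

I can therefore read the plates in the ordinary way. I will score an isolate as responsive when its zone appears in the replicates and is absent from both control spots. For each of the nine, I will record the lowest concentration giving a visible zone. The other fifteen go down as showing no activity at the highest concentration tested. I will title the table "Depolymerase activity spectrum", since it does not establish the parent phage's host range.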